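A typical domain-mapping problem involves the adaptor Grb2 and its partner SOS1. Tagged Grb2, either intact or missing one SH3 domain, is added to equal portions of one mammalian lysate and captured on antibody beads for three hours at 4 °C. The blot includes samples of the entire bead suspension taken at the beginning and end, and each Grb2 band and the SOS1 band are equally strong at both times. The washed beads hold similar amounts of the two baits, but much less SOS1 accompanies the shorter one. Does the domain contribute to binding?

Partner recovery reflects binding only if the proteins survive the incubation. Truncations sometimes decay selectively in cold lysate despite standard inhibitors, which calls for a proteasome inhibitor, such as 20 µg/mL MG-132, in every sample. Here, however, the complete suspension contains as much of each protein at the end as at the beginning, and both baits drew on the same partner supply. No extra inhibitor is needed. Subtract bead background, divide bound SOS1 by recovered Grb2, and read the reduction as evidence that the domain contributes to binding.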